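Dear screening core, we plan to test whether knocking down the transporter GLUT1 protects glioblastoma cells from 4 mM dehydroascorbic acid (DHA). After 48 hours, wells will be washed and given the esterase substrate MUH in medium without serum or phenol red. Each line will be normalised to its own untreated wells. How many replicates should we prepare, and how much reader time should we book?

Most people would worry about background from serum esterases, but your wash and serum-free medium deal with that. My concern is that the treated cells manufacture the signal. When an intervention alters the measuring process, every replicate inherits the same error. In neurons, sucrose pulses used to measure vesicle refilling also raise the recording's resistance, giving estimates that can be both tightly clustered and too low.

Your measuring process is ester cleavage, and here the known error is upward, perhaps through greater activity per cell, although that is untested. If your control line appears unharmed, there will be nothing for the knockdown to rescue, and you could wrongly dismiss GLUT1.

In glioblastoma cells, MUH can show almost no DHA effect where sulforhodamine B (SRB) protein staining shows a loss of up to half, despite their agreement for ascorbate. Please book two reads per plate. After MUH, wash immediately, fix in 10% trichloroacetic acid for 30 minutes at 4 °C, stain with SRB, and return to read absorbance at 520 nm minus 620 nm. Begin with three independent experiments, including wells for counting, and size the full run from the SRB variation.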